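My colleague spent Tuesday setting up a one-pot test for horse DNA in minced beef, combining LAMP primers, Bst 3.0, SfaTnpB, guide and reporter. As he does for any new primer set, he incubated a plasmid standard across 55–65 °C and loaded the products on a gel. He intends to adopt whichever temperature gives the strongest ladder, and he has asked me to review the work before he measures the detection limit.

Rescan at 42–54 °C in 2 °C steps, and choose by reporter fluorescence above matched no-template controls. The strongest ladder will probably come from a tube too hot to report. Because one activated SfaTnpB cuts many reporters, product invisible on a gel can suffice, and the optimum can sit well below what the nuclease tolerates alone. Dilute primers and polymerase if they suppress cleavage of heat-inactivated amplicon, then compare the cooler temperatures on scarce template. Expect roughly 46–48 °C, but let that comparison decide, since experience across primer sets is thin.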